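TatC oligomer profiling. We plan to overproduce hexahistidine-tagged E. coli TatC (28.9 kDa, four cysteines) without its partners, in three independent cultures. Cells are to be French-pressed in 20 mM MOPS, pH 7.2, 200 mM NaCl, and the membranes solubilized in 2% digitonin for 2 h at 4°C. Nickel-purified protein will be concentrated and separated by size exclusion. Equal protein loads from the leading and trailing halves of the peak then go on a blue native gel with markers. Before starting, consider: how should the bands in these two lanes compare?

Size exclusion elutes larger protein-detergent particles first, and blue native electrophoresis resolves them more finely, with larger complexes running more slowly. Digitonin is mild enough to preserve TatC self-association, so one broad peak can contain several oligomers that appear as a ladder on the gel.

With four cysteines and no reductant, could disulfides formed during preparation create some rungs? This would require exposed thiols to meet across subunits and oxidize appreciably. TatC's cysteines lie in or near the membrane-embedded region, and cold buffer at pH 7.2 without added oxidant favours slow oxidation. Any minor linked fraction would also still sort by size, so it would not change this comparison.

The leading half should therefore be enriched in the upper, larger oligomer bands, and the trailing half in the lower, smaller ones, with intermediate bands shared. Equal loading should give similar total staining, distributed differently along each lane. Bound detergent and dye will make apparent masses exceed simple multiples of 28.9 kDa, and the same shift should appear in all three preparations.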